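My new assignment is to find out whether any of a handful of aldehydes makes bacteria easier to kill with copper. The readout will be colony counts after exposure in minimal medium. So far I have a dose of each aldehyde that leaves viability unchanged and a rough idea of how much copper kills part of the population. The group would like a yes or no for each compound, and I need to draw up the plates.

Give every aldehyde two arms, one dosed 24 hours before copper and one dosed with it. That goes on my plate map first. My instinct was to pretreat everything so that damage could accumulate, but that could turn a sensitizer into a protector. With *M. tuberculosis*, early para-hydroxybenzaldehyde increases copper killing, whereas early methylglyoxal seems to reduce it. Simultaneous addition appears to swap their roles. Both seem to impair the copper-binding protein MymT, so even a common target won't let me choose one schedule.

That evidence covers just two compounds in one strain background, and the size of the protection is unknown. I'll therefore plate from undiluted through 10⁻⁶ to catch either direction.

Each arm needs several copper doses and its own time-matched untreated, aldehyde-only and copper-only controls. My score will be log10(combination / aldehyde only) minus log10(copper only / untreated). A score repeatedly below zero earns a yes, with the schedule attached. Above zero means protection. I won't give any compound a no until I have tried both arms.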